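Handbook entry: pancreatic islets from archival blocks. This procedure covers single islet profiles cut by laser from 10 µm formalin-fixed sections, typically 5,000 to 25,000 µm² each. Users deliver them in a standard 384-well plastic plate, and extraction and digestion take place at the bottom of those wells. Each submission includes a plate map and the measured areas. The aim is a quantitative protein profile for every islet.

1. **Confirm the reaction vessel.** The detergent dodecyl maltoside (DDM) can cost identifications when fixed tissue is prepared in drops suspended beneath Teflon, where there is probably little adsorption to prevent. These islets sit in ordinary plastic wells, so the routine procedure applies.
2. **Centrifuge the plate and inspect it.** Tissue stranded on a wall will miss the buffer.
3. **Add the standard lysis buffer with its normal DDM.** Plastic binds scarce proteins and peptides, and the detergent helps keep them in solution.
4. **Seal and heat on the routine programme.** Heat reverses formaldehyde crosslinks, while the seal limits drying.
5. **Cool, digest with trypsin/Lys-C, acidify and desalt.** Cooling protects the enzymes, and acid stops the reaction.
6. **Process reagent and bare-membrane controls alongside.** Background can contribute many identifications at this input.
7. **Revisit the buffer if the work moves to suspended drops.** Reports on omitting DDM in that format are mixed, so test both versions on comparable islets before changing anything.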